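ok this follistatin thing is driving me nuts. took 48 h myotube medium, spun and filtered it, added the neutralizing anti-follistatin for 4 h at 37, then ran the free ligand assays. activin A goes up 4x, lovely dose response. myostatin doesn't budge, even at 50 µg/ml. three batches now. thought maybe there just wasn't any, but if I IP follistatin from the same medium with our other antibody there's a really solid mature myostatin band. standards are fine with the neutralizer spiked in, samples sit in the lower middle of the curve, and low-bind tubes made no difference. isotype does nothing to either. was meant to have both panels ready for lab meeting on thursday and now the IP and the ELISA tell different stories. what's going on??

My bet is that your antibody releases activin A from follistatin but leaves myostatin bound. "Neutralizing" usually means it prevents binding, and its ability to break up existing complexes can differ between ligands, even when their sites overlap. Both results could therefore be right, since the IP shows what was on follistatin and the ELISA shows what ends up free.

Alternatively, myostatin may be released and then caught by something else. Myotube medium can contain its propeptide and GASP-1, which both bind myostatin but not activin A. Or your ELISA may already detect follistatin-bound myostatin. Spiking neutralizer into the standards tests none of these.

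One plate should separate them. Preincubate mid-curve recombinant myostatin with a fivefold molar excess of follistatin for an hour, so the complexes form before they meet antibody. Run activin A alongside as a positive control. Dilute into fresh or conditioned medium, then add neutralizer or isotype for your usual 4 h, including myostatin-only and unspiked controls. No myostatin recovery in either medium means failed displacement, so rely on the IP or put another neutralizer through the same test. Recovery only in fresh medium means recapture. If follistatin never lowers the signal, the ELISA sees complexes, and you need a CAGA reporter with and without a myostatin-specific blocker.

If it's recapture, IP propeptide and GASP-1 after treatment and look for increased myostatin. Use covalently coupled antibodies so the beads don't collect your neutralizer too.

For Thursday, show both panels with the IP, adding acid-activated total myostatin if you can. You can already say that neutralization raises free activin A without changing measurable myostatin, but the flat panel doesn't mean follistatin isn't holding any.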